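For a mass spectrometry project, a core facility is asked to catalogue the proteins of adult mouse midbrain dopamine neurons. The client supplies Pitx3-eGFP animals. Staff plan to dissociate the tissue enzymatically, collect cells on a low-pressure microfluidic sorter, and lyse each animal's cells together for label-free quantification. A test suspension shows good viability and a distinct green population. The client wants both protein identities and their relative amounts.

Question 1. The usual approach is to lyse every viable green cell, but this mixes dopamine neurons with other neurons. Why does the choice of instrument not solve that?

Answer. Any sorter will accept healthy cells that truly express Pitx3, including those with little dopamine transporter (Dat, Slc6a3). Around half of that group is non-dopaminergic. Adult cell isolation can also lift Dat-low cells from about a tenth of those labelled to half or more. Low pressure cannot restore neurons lost during dissociation, and a lysate does not reveal which cell supplied a protein.

Question 2. What should the facility collect?

Answer. It should agree on a target with the client, noting that a Dat-high catalogue excludes Th-positive, Dat-low neurons. It should then count GFP, TH and Slc6a3 overlap in age-matched sections spanning the midbrain, including its most medial part.

Above all, it needs mice that also carry a Dat-Cre-driven red reporter. Cells must pass scatter, singlet and live nucleated gates and show both colours. With GFP alone, staff could index-sort on a suitable instrument and sequence single cells to see whether brightness distinguishes clusters co-expressing Th, Slc18a2 and Slc6a3 from Dat-low ones. If it does not, the proteome must be attributed to Pitx3-expressing neurons.

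Question 3. How can staff tell what the collected sample represents?

Answer. Plentiful TH in the lysate proves little. They should examine an aliquot by single-cell RNA detection, looking for Th-negative cells with Nxph4 and Slc17a6, or Gad2 and Slc32a1. These markers alone are not grounds for exclusion.

For each group, they then divide its odds in the sort by its odds in tissue: [s/(1−s)]/[t/(1−t)], where s and t are its respective fractions of labelled cells. Little is known about how this varies between instruments, so it must be measured here. Tissue counts supply the abundances and the weights for any separately measured subtype profiles. If losses are severe, nuclear RNA sequencing with the same check may provide a companion reference, although it cannot replace the protein measurements.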